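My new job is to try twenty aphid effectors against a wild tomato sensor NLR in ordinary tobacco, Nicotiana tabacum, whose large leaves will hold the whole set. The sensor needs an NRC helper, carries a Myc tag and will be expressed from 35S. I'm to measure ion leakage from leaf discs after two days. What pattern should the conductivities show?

I'm supplying a receptor and borrowing its relay from the host. Proteins that evolved apart can be compatible enough to signal, yet not compatible enough to keep still.

The relay would be tobacco's NRCs. With a good match, I'd expect low readings and perhaps a few peaks. With a bad one, everything containing sensor would leak, burying real recognition.

I can only suspect this in tobacco. In N. benthamiana, though, a transferred sensor can activate the native NRCs without an effector, sometimes despite a weaker promoter. I'll therefore compare sensor alone with empty vector first. If it raises leakage, I'll try wild-type and nrc2/3/4 N. benthamiana, where death in wild type alone would implicate the helpers. I'd then add back the host NRCs singly to learn which my sensor uses, look for a wild tomato counterpart that stays quiet with my sensor but supports a known pair, and run the set in the knockout, delivering that helper, the sensor and each effector together.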